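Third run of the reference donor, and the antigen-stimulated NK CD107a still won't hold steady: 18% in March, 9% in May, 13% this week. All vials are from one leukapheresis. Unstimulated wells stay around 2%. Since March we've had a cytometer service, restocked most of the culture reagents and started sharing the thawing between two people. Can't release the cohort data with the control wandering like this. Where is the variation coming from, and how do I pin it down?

I'd suspect the restock first, especially if you use human serum. Lots differ in antigen-specific IgG, which drives degranulation through CD16 without changing background. If May and this week used the same lots, though, something else is contributing.

- For serum or antigen lot changes, compare old against new, then reserve one lot of each. Check the CD107a antibody and monensin lots too.
- Thawing differences can reduce function despite good viability. Compare recovery by operator, and standardise time in DMSO, rest period and cell density.
- The cytometer is least likely. Check bead records across the service, and regate all three runs together, without using CD16 to define NK cells.

Match lots and operators to the three dates, then have both people thaw a vial on the same day and split each between March and current serum and antigen, changing one at a time, in triplicate. Add K562 wells: if only antigen responses move, suspect serum or antigen, and if both move, suspect handling or staining. If the March reagents are gone, compare available lots and measure their antigen-specific IgG.

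If nothing separates, repeat three runs with everything fixed to establish your ordinary variation, since CVs of 20–25% aren't unusual and yours is about 34%. Hold the data meanwhile, and rerun a few cohort samples from each batch together rather than rescaling to this one donor.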